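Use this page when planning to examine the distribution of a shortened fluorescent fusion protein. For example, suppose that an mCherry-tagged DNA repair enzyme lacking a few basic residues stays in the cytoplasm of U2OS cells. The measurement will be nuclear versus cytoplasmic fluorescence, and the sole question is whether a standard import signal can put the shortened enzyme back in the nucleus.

1. Confirm the claim being made. An added NLS can hide a motif's importance when rescued co-IP is used to argue that the motif has no part in association. This job measures location and says nothing about a partner, so ordinary NLS addition is sufficient.

2. Fuse a standard NLS to an exposed end of the deletion. Keep the promoter and fluorescent tag unchanged, so that the signal is the only difference.

3. Express wild type, the deletion and the new fusion in parallel. The first two provide the reference distributions.

4. Stain the DNA and image all samples with the same unsaturated settings. The stain defines the nucleus independently of the enzyme.

5. Subtract background and divide mean nuclear intensity by mean cytoplasmic intensity for each cell. Compare cells of similar brightness, since expression level can affect distribution.

6. If the new fusion accumulates in the nucleus as wild type does, record that an import signal restores the deletion's localization, and close the experiment.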